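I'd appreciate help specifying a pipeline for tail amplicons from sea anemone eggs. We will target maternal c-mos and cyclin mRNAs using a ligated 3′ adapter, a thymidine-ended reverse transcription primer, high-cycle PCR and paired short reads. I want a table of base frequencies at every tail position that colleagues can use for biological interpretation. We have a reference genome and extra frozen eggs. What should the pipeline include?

Its most important component is a second input, from a different library method. Amplicons of these mRNAs report about as much uridine as adenosine at tail position one. Ribodepleted RNA-seq reports roughly a tenth of that, and nanopore direct RNA sequencing reports no enrichment at either tail end. Your amplicon figure is therefore likely to run high, and no processing of those reads alone can establish that it is right.

1. Make ribodepleted libraries from frozen eggs of the same stage, without adapter-anchored, gene-specific PCR. Add direct RNA sequencing if you can. Extra amplicon depth retains the original biases, and Sanger clones reuse the ligation and RT-PCR.

2. Spike the amplicon preparation with an identifiable synthetic RNA bearing the target's UTR end and a pure A tail.

3. Merge the amplicon pairs and extract the bases between UTR and adapter. Verify each junction against your genome.

4. Calculate the U frequency at each position as tails with U there divided by tails reaching that position. Do likewise for the other bases. Omit any count of U-ended tails, because your primer selects molecules ending in A.

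5. Apply the same calculation to RNA-seq reads that span the junction, and print the read counts. A few dozen per transcript will discriminate between a few percent and nearly half.

6. Analyze the spike separately. If its junction U approaches the sample's, the workflow can account for the signal. If it is clean, the egg signal still needs support from the independent libraries.

7. Tabulate the presence, frequency and location of non-A bases by transcript and method. Designate none as the truth, since even RNA-seq and direct sequencing can give very different frequencies.

Release for interpretation only the features on which the methods agree. Have the pipeline mark unconfirmed junction uridine as an unresolved amplicon observation by default.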